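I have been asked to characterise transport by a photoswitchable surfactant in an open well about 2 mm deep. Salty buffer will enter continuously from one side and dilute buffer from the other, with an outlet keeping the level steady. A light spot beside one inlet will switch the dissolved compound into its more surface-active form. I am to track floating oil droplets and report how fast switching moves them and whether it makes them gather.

The light spot sits beside a running inlet, so movement away from the switched surfactant will also be movement away from a feed. Direction alone cannot tell me which is responsible.

I know that an amine and aldehyde emulsion, fed from opposite sides with 2 M acid and base, forms a pair of vortices even when its surfactant cannot be made. Its clustering does need the surfactant. My solutions are different, so I have a reason to test for background flow here and no grounds yet to assert it.

My active form needs two inputs, the compound and the light. I will remove each in turn.

1. I will fix the depth, buffer compositions, pump rates, withdrawal and droplet loading. This matters most, since a control with the pumps off would miss whatever the feeds do.
2. I will film the well with both compound and light.
3. I will film it with the compound but no switching light, using imaging light that does not switch it.
4. I will film it with the light but no compound. Absorption could warm the liquid, so I will also try an inert dye of similar absorbance in this condition.
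5. For each film, I will map the flow and average droplet velocities over the same 120 s window. I will count clustered droplets as a separate result.

If the same loops appear without the active form, I cannot say that switching creates them, though it might change their speed. If motion weakens markedly in both controls, and the dye does not restore it, switching contributes. If only one control differs, I should look at the light or the compound itself. Gathering gets its own verdict by the same rules.

I will book the control runs first and quote as switching-driven transport only what clearly exceeds both.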